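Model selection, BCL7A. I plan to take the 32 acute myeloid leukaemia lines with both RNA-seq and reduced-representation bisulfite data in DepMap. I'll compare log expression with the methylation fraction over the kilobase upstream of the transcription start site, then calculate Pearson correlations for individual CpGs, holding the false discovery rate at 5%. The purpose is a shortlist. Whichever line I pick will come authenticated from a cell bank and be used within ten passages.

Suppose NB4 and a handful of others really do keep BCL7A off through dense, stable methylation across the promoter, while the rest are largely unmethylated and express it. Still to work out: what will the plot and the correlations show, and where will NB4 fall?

I first ask whether this assay can see this promoter. Reduced-representation bisulfite sequencing was designed for CpG-rich mammalian DNA and relies on closely spaced MspI sites to supply short fragments. BCL7A has a CpG island promoter, so it is suitable material. Coverage will have gaps, but to misplace NB4, the sampled CpGs would have to be unrepresentative of the rest. With dense methylation across the promoter, almost any covered subset should give the same answer.

Next I wonder whether another laboratory's NB4 represents the cells I would receive. Methylation can drift in culture, but changing my choice would require a wholesale switch from methylated to unmethylated. That is unlikely for a stable mark in authenticated cells used within ten passages.

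Finally, Pearson correlation will be driven here by a handful of lines. That limits what it says about a graded relationship, but suits a shortlist. As a rough example, if five of 32 lines sit three within-group standard deviations lower in expression, the correlation is about −0.75. That comfortably exceeds the magnitude of about 0.35 needed for nominal significance and should survive correction.

I expect two clusters, with most lines at low methylation and appreciable expression, and a handful at high methylation and very low expression. The overall correlation should be clearly negative, as should those for most well-covered CpGs, many passing the 5% false discovery threshold. Neighbouring CpGs will move together, so they will not identify a causal site. With methylation on the horizontal axis, NB4 will fall at the lower right and belongs on the shortlist.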